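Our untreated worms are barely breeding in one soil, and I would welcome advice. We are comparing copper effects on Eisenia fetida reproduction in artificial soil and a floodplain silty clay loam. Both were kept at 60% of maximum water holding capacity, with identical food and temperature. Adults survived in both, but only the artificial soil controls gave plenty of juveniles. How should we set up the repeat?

Suspect dryness before rejecting the soil. The 40–60% rule suits artificial soil, whereas a silty clay loam at 60% may sit near −1,600 hPa, where cocoon laying can stop. Repeat the test at equal matric potential.

Pack triplicates at test density, saturate them, and measure retention curves from pF 0 to at least 2.5, where pF is log10 of suction in hPa. Your target is the artificial soil's value at 55% of capacity, roughly pF 1.6 or −40 hPa. Multiply the floodplain soil's volumetric water content there by water density/dry bulk density, subtract its present gravimetric content, and multiply by dry mass. That gives the water to add, copper solution included. Expect to reach about three quarters of capacity, and document the departure.

Blend in the copper while the soil is fairly dry, then finish watering in the vessels to avoid compaction. Check worm-free vessels after two days, and keep water content within 10% of target.

Few soils underpin this target, so see whether your controls recover before interpreting the copper response.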